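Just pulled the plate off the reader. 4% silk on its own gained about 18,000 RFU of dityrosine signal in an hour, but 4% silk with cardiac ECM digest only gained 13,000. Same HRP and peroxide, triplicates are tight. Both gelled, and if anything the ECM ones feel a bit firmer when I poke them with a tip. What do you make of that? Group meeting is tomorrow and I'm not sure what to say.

My best bet is that the ECM is hiding some of the fluorescence, so the 28% drop needn't mean fewer crosslinks. Cardiac digest can carry residual heme and scatters light, both of which can cut the signal at dityrosine wavelengths. Meanwhile, its collagen can assemble or tie into the silk network and add stiffness, so a dimmer but firmer gel is quite plausible.

The digest's own fluorescence may also fall in the first ten minutes or so with HRP and peroxide. That would shrink your net gain, and neither a starting baseline nor a no-peroxide control would catch it.

The other possibility is that there really is less dityrosine, because the digest consumes some peroxide or, if incompletely neutralized, shifts the pH. It could also just be reacting more slowly, with the one-hour read catching it unfinished.

If you have kinetic traces, look at those tonight. If the ECM curve is still climbing after silk has flattened, it's slower. If both plateau and overlap when scaled to their own total gain, that fits optical masking, though it doesn't exclude peroxide loss. Check the starting values too, since a high ECM background could push the detector toward saturation.

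Two direct tests take about half an hour each. First, follow ECM alone with the same HRP and peroxide, since silk's rise can hide a dip. A drop approaching 5,000 RFU could explain your gap, though it may be smaller in the blend. Second, make soluble dityrosine by reacting tyrosine with HRP and peroxide, stop it with catalase, and spike equal amounts into silk and silk plus ECM, without HRP or peroxide. Subtract the unspiked readings. If the spike gives roughly 28% less signal with ECM, optics explains the gap and you have an approximate correction factor. If neither test explains it, check the pH and try 1.5 and 2 times the peroxide. Either way, get a storage modulus by rheometry or a compression modulus, since poking only gives a hint.

For tomorrow, I'd show the data and say: "Both formulations gel. With ECM, the fluorescence gain is about 28% lower, consistently across triplicates, but the gels don't feel softer. I suspect optical interference or a falling ECM background, and I'm testing that with a spike recovery, ECM-only wells and mechanical measurements before concluding anything about crosslink density."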